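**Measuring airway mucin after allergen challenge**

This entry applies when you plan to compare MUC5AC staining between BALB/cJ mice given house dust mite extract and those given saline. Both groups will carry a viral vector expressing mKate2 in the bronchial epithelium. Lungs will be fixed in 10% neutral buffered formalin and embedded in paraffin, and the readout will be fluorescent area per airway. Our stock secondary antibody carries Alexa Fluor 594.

The mKate2 in these airways still fluoresces after paraffin processing and shares Texas Red filters with our stock secondary.

1. Reserve Texas Red for mKate2, because reporter cells would otherwise inflate mucin area.
2. Try Alexa Fluor 647 first, to give MUC5AC its own channel.
3. Run treatment-matched sections with and without reporter through the full protocol, omitting antibodies. At your planned settings, signal only with reporter reveals bleed-through, while signal in both reveals autofluorescence.
4. Set the threshold against these controls, and measure mucin in a channel where both stay below it.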